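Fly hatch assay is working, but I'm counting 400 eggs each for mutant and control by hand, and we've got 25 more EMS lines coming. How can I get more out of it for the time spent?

Drop to about 100 eggs per line for a first pass, and save the big counts for the hits. That gives a 95% interval of about 10 percentage points either way at worst, which easily separates 50% hatching from 90%. Counting 400 only halves that interval.

1. Run the lines in batches of eight or nine with one shared control per batch. Use small cages with about 20 to 30 females and 10 to 15 males, aged 3 to 7 days and given yeast paste for two days.
2. Collect for 2 to 4 hours, then use a damp brush to arrange 50 eggs in rows of ten on a fresh juice plate. Repeat on a second day, since separate collections tell you more than extra eggs from one.
3. Keep the plates in a humid box at 25°C for about 36 hours and count only the unhatched eggs, as you already know the total. A dab of yeast at the edge draws larvae away.
4. Photograph each plate with its label through the microscope, so you can score later or recheck.
5. Set a cutoff beforehand, such as below 75% when controls are around 90%. Retest those lines, and any borderline ones, with three independent cages of 100 eggs each.

You can also get a phenotype almost free by recording whether the unhatched eggs are white or brown. Brown ones generally developed before dying, while white ones were unfertilized or died early and are worth a DAPI stain. If you're after maternal effects, use wild-type males throughout so that male sterility doesn't produce false hits. Include both balancer sisters and the unmutagenized parent in those retests, since an inbred parent can hatch poorly itself and the balancer can mask that defect. If the two controls disagree substantially, stage timed embryos with DAPI before trusting a partial drop in hatching.

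If you only want severe mutants, skip arranging eggs and inspect the collection plates after two days, counting only those with obvious leftovers. For subtle effects, keep the larger samples and add cages. Automated counting in Fiji can pay off for hundreds of lines, but for 25 the setup would probably cost more time than it saves.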